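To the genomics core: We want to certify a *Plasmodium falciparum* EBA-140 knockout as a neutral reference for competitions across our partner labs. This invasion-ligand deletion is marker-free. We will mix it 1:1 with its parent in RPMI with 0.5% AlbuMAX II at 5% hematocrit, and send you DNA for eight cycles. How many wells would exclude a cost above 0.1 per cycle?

Marker burden would be the usual concern, but your line carries none. What affects the count is that a claim meant for many labs will rest on one growth condition. A loss that is cheap in one environment can be expensive in another, and replication within the first cannot reveal that.

Your condition is AlbuMAX, where the cost of losing EBA-140 is barely detectable, though not clearly below your limit. On limited evidence, the cost is roughly ninefold larger in human serum, for unknown reasons. You could certify a reference that flatters its competitors in any lab using serum.

Please budget for two media in parallel. Split one RPMI base, adding 0.5% AlbuMAX II or 10% compatible, non-immune human serum. Adapt each line separately to each for two cycles before mixing. Start with triplicates sampled every cycle, and use their scatter to set the final well count. Apply your 0.1 limit to each medium separately, and certify the line only where it passes.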